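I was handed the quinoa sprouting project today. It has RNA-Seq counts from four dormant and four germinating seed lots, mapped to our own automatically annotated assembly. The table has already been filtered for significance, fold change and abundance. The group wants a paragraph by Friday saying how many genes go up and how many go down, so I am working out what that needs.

A quick tally could count one difference in leftover rRNA as dozens of regulated genes. Soybean's Wm82.a2 annotation includes ribosomal DNA segments that can pass such filters together, all in one direction. I don't know whether ours does, so I'll compare our transcripts with nuclear and organellar rRNAs, flagging about 90% identity over 100 bases. If any match, I'll compare rRNA read fractions between groups, drop those models, renormalize and retest. My paragraph will give both directions with and without them. If nothing matches, the existing tally can stand.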